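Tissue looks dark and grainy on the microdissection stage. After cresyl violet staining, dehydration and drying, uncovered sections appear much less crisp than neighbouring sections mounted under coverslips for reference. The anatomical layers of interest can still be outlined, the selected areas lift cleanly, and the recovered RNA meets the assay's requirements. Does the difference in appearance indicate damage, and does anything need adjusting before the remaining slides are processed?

No, this is the normal appearance of a dry, uncovered section, and nothing in your preparation needs changing. Mounting medium fills the spaces in tissue and roughly matches its refractive index. Without it, light scatters at the many boundaries between tissue and air, making the section dark and grainy. Your layers are identifiable, the areas lift cleanly and the RNA passes, which are the checks that matter.

For easier viewing, use the instrument's diffuser if it has one, adjust the illumination or exposure, and keep an image of the neighbouring coverslipped section beside you as a map. If one boundary is ambiguous, a drop of fresh 100% ethanol will briefly clear the tissue while you photograph or outline it, provided your instrument permits this. Let it evaporate completely before capture, because wet tissue lifts poorly.

Process the remaining slides as before, keeping the final ethanol water-free and the time from drying to capture consistent.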